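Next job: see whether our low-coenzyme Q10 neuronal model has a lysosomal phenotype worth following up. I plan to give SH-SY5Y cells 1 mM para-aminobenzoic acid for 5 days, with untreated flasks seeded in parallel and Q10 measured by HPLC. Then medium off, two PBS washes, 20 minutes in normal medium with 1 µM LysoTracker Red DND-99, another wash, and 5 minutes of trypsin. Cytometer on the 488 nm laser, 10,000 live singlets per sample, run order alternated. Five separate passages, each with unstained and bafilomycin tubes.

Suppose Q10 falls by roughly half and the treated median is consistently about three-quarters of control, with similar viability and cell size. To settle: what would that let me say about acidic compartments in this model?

Let's start with what the cytometer sees. LysoTracker is a weak base that collects in acidic compartments, so the signal reflects both how much acidic volume a cell has and how acidic it is. The 488 nm laser excites it inefficiently, but equally in both groups, and the unstained and bafilomycin tubes show us how much signal depends on acidification.

Could PABA itself dim the dye? It would have to remove a quarter of the signal after the medium change, two washes and 20 minutes in normal medium. PABA absorbs in the ultraviolet, far from our excitation and emission, and it is small and should wash out readily, leaving far too little for appreciable quenching. It is also mostly an anion at neutral pH, with a very weakly basic amine, so it won't accumulate in lysosomes and neutralise them as chloroquine does. We can set that aside.

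What about handling? At 1 µM the dye can itself raise lysosomal pH somewhat, and some leaks out during washing and trypsinisation. To create our difference, though, these effects would need to fall consistently harder on treated cells. With matched staining, alternated run order and similar size and viability across five passages, that is unlikely.

So, provided bafilomycin lowers the signal as expected, we can say that PABA-treated cells with half their normal Q10 accumulate about 25% less LysoTracker, consistent with less acidic compartments, a smaller acidic volume, or both. That is a phenotype worth following up. We can't yet assign it a pH or say that Q10 loss causes it. A ratiometric pH probe alongside LAMP1 staining would separate acidity from abundance, and restoring Q10 with PABA still present would test the cause.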